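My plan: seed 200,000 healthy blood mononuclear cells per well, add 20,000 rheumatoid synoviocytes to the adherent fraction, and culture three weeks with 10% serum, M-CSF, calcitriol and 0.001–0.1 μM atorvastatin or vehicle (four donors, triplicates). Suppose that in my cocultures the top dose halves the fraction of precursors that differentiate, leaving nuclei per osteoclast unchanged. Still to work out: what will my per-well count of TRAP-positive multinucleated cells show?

Half as many precursors differentiating, with the same nuclei per osteoclast, should give half as many TRAP-positive multinucleated cells. The count would fall further if three weeks of atorvastatin also killed precursors or the synoviocytes supplying RANKL. However, statin killing of these cells generally takes micromolar concentrations, roughly ten or more times my top dose, and serum and M-CSF support survival throughout. Appreciable cell loss at 0.1 μM is therefore unlikely, and the precursor pool should be comparable across wells. Absolute counts will vary between donors, so I will compare each donor's triplicate mean with its own vehicle mean. The top dose should give about 50% of the vehicle count.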